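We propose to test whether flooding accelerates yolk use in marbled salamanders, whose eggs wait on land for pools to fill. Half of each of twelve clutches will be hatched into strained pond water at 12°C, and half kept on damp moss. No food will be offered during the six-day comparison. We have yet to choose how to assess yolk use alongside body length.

My concern as reviewer is that the design rests on a nominal absence. A medium prepared without something may retain enough to act, leaving the baseline partly treated. An ion channel washed in "calcium-free" solution can stay inactive, probably because it grips the remaining traces.

The counterpart here is small prey and debris that pass the strainer. Hatchlings could eat these and embryos could not, so length might overstate what flooding does to yolk use.

I cannot say that these salamanders will feed so soon. However, frog larvae can fill their guts and void feces within two days in apparently clean water, while their siblings ashore remain yolk-filled. Please sample at flooding and at matched ages from the first day, examining both groups ventrally and opening opaque bellies. Score yolk, foreign contents and feces separately, since rapid yolk loss and feeding can coincide. If the length advantage emerges only after ingestion, report both as possible causes.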